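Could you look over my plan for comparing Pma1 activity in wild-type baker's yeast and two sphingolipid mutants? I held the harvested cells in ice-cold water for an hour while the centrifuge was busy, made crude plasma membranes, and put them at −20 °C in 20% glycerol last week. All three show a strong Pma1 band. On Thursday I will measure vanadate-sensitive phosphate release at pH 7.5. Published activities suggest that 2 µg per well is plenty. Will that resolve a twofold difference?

Make new membranes, because these may have no measurable Pma1 activity. An hour in water starves the cells of glucose, which costs about 80% of the activity. Frozen storage costs about half even with glycerol, and together they can leave nothing above the noise. Inactive protein still gives a strong band. Vanadate also inhibits other ATPases, so your planned assay could give convincing numbers that are entirely background.

1. Regrow all three strains and harvest straight from glucose medium, with no wait in water. The fresh wild type doubles as your positive control.

2. Assay on the day of preparation. Set aside portions for protein assays and gels before freezing anything.

3. Run replicate wells with no inhibitor, with 400 µM vanadate and with 40 µM oligomycin. You need all three even if the buffer contains azide, nitrate and molybdate.

4. Calculate Pma1 activity as (total rate − rate with vanadate) − (total rate − rate with oligomycin). This fails if a strain carries an oligomycin-resistant transporter variant.

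5. Size the reaction using nmol phosphate = specific activity × mg protein × minutes. Assuming roughly 100 nmol/min/mg for fresh wild type, 10 µg for 60 minutes at 30 °C gives about 60 nmol. Your stored material might give a couple of nmol at most, beneath roughly 10 nmol of background. Use 0–100 nmol standards with several points below 10.

6. Pilot the stored tubes before relying on them. If the corrected signal lies within replicate scatter, report it as undetectable. Incubating longer raises the background too.

These rough losses rest on limited evidence from one strain lineage, stored at −20 °C and assayed at pH 7.5. Storage at −80 °C or an assay near pH 6 may give substantially more activity, so compare fresh and thawed portions of one new preparation under your conditions.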